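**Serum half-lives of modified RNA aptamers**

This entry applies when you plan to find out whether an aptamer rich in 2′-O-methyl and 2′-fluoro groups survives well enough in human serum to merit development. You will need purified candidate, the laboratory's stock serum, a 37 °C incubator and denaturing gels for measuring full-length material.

1. Test at least three additional human sera, identically handled and never heat-inactivated. Half-lives can vary beyond tenfold, so stock serum alone can mislead.
2. Sample duplicates at 0 and 15 minutes, then 1, 4 and 24 hours, because reactive serum can act within minutes.
3. Include an approved aptamer's oligonucleotide, matching chemistry and PEG status. It reveals harsh sera but sets no pass mark.
4. Given severalfold differences, try retaining the panel and listing results by serum.
5. Given agreement, return to stock serum, and reverse that choice if a later serum degrades the candidate severalfold faster.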